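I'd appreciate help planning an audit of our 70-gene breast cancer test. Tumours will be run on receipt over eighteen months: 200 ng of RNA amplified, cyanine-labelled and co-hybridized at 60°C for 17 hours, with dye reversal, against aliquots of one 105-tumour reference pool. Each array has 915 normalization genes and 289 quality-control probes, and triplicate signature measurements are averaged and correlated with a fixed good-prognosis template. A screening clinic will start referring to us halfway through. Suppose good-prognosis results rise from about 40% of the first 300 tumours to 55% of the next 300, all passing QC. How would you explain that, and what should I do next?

Let's size the change first. We go from about 120 good-prognosis results to 165. The standard error of the difference is roughly four percentage points, so a 15-point rise needs an explanation.

Could the new referrals supply it? Screening preferentially finds small, slow-growing, ER-positive tumours, which tend to score well on a signature heavy in proliferation genes. If the clinic provides half our later cases and about 70% are good prognosis, while the others stay at 40%, we get 55%. If it provides a third, we need 85%, which is a stretch. So the explanation works provided the clinic is a substantial source.

Now let's set assay drift beside that, since testing date and referral source change together. If scores spread over roughly one correlation unit, moving 15% of tumours across the cutoff takes a sustained shift of around 0.15. Technical variation is more plausibly a few hundredths. Co-hybridization cancels most array and hybridization differences, dye reversal cancels most dye bias, and normalization removes overall changes in yield. Whatever remains would have to line up with the 70-gene template.

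The reference deserves its own thought, because dye reversal would not cancel a change in it. But we use aliquots of one pool throughout, and properly frozen RNA should last eighteen months. Ordinary deterioration severe enough to cause this shift would probably show in QC.

Our likeliest explanation is therefore a real change in case mix from screening referrals. Next we should split the results by referral source and detection route, expecting established sources to stay near 40% and screen-detected tumours to be well above it, with matching differences in size, grade and ER status. We should report those groups separately and leave the cutoff alone. If established sources have also risen without a change in pathology, we should then rerun stored early RNAs to test for drift.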